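A step that discards unwanted material can also discard part of the evidence, and repeating the measurement will not bring it back.

Geneticists estimating adaptive evolution often exclude very common variants. Where genes do not recombine, however, mildly harmful mutations can ride to high frequency alongside beneficial ones. The cutoff removes the evidence of these passengers, so adaptation is overstated. The error belongs to the selection rule, and it recurs whenever the rule is applied.

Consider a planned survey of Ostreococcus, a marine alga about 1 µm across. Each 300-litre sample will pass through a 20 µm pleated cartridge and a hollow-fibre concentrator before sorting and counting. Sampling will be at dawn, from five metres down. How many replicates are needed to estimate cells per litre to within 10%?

Every replicate here crosses the same barrier before being counted. If a barrier withholds some of the target, averaging merely sharpens a wrong answer. The cartridge corresponds to the frequency cutoff, although they share only a logic, and here the estimate would be too low. Tightly agreeing replicates could still miss the truth by far more than 10%.

For similarly sized Synechococcus, recovery with 20 µm cartridges is only about 55–65%, probably through capture within the fibres, and pleating helps little. Ostreococcus needs its own test. Start with 35 µm pleated polypropylene, which for Synechococcus roughly matches a 5 µm track-etched membrane. Run diluted culture through the complete rig with each, in replicate, and divide total cells recovered by total cells supplied. Accept the cartridge if the two recoveries nearly agree, and confirm with natural water at full volume. Then use the scatter among those runs to set the number of replicates.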